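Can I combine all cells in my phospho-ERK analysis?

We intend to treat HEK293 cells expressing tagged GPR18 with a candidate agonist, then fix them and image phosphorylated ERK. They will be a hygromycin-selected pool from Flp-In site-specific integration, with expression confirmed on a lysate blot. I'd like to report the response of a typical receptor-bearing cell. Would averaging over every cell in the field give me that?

Add a receptor co-stain first. Resistant HEK293 Flp-In pools have widely differing GPR18 levels and include cells with no detectable receptor, which would dilute a receptor-dependent response in your average.

Stain the tag and phospho-ERK together, processing untransfected parental cells identically to set the receptor cutoff. Identify cells by their nuclei so that dark ones count. Permeabilised staining shows total GPR18, which can be mostly intracellular, so it doesn't prove surface availability. For that, label an extracellular tag on chilled live cells before fixation. Then compare agonist with vehicle separately in positive and negative cells.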